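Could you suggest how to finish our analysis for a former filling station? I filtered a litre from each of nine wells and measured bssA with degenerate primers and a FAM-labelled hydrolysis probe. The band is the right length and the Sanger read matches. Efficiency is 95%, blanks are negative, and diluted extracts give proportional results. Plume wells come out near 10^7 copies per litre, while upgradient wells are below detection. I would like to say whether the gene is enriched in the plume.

Yes, you can report enrichment. Broad primers can inflate environmental counts when detection relies on SYBR, which registers unrelated products that a gel and Sanger read may miss. Your signal requires a probe to bind inside the amplicon, so those products generally stay dark, and you need no deep sequencing for this comparison.

Convert copies per reaction to copies per litre as usual, plot the wells with replicate variation, and give the upgradient detection limit. Describe the result as genetic potential, and measure benzylsuccinates if you want to support a biodegradation claim.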